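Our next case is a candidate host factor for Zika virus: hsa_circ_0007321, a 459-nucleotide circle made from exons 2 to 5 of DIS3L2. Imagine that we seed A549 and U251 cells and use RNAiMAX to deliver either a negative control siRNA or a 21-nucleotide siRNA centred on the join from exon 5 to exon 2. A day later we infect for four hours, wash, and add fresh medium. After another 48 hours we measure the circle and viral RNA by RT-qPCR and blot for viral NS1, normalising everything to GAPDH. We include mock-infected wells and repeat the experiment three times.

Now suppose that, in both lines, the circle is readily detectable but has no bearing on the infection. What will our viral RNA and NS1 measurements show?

Each half of our siRNA also matches linear DIS3L2 messenger RNA, so we might wonder whether we are silencing the parent gene too. However, each match is only 10 or 11 nucleotides long, and the two lie hundreds of nucleotides apart. Argonaute 2 needs pairing through and beyond the centre of the guide to cut efficiently, which only the circle's junction provides. We therefore expect the circle to fall while the linear message is largely spared. Since the circle has no bearing on infection, viral RNA and NS1 will match the control siRNA wells in both lines, within replicate scatter. Our mock wells will show no NS1 and only background qPCR signal.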